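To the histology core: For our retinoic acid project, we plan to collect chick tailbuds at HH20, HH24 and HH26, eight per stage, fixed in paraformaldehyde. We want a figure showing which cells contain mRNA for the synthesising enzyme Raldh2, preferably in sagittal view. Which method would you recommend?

Thanks for the request. With pathway maps, we first ask whether the stain stands in for something else, since a proxy can fail while the pathway runs. In certain sensory-mutant worms, for example, the regulator DAF-16 extends life without inducing its two standard targets, for unknown reasons. Likewise, RARβ underreports retinoic acid signalling in late chick tailbuds, where an activity map needs Crabp2, validated by local inhibition.

That problem requires a downstream response between the thing sought and the thing stained. You have none, because the probe binds the very transcript you want to locate.

Ordinary in situ hybridisation will do. We will use an antisense Raldh2 probe with the usual sense control, develop all stages together, and cut medial and lateral sagittal sections.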